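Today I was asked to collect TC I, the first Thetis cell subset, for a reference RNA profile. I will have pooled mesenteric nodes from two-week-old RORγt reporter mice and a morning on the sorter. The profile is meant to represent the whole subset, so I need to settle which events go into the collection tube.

Reporter brightness follows RORγt expression, which is so weak in TC I that nearly half read as negative. Sorting on it would skew my profile towards the brighter cells, and RORγt-Cre fate mapping would leave most of the others unlabelled. I will therefore collect live, single, CD45+ lineage-negative CXCR6− cells that are MHCII-high and NCAM1+, with no reporter requirement. A fluorescence-minus-one tube will set my NCAM1 boundary. I will record reporter intensity for reference and sequence some reporter-negative cells separately to confirm their identity.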